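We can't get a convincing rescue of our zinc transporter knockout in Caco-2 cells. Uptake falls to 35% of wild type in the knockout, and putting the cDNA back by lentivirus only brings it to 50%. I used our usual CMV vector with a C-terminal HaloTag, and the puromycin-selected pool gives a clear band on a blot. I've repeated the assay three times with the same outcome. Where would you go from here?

I'd test an untagged cDNA next. My best bet is that the C-terminal Halo impairs trafficking or transport, and a band shows neither correct localization nor how many cells express it.

First, label the pool with a fluorescent Halo ligand (about 200 nM for 30 minutes) for imaging and flow cytometry at the culture age you assay. That helps separate these causes:

1. The tag interferes. ER retention would support this, though a correctly localized fusion can still be inactive. Use untagged cDNA with an IRES marker, since a downstream 2A leaves extra residues on the C-terminus.
2. Only some cells express it. CMV can silence during Caco-2 culture, and you've recovered about 23% of the deficit, which full rescue in a quarter of the cells would explain. Sort positives and reassay, then switch to EF1α.
3. Expression is too high. If only bright cells show intracellular accumulation, use PGK or titrated doxycycline induction at an MOI near 0.3.
4. The construct or clone is unsuitable. Check the isoform, make the cDNA guide-resistant if Cas9 persists, and test a second knockout, since Caco-2 clones vary widely.

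Compare untagged, tagged and empty vectors at matched days after confluence, measuring initial uptake rates normalized to protein. If untagged protein reaches the correct membrane and still fails, repair the endogenous mutation to test whether it explains the whole deficit.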